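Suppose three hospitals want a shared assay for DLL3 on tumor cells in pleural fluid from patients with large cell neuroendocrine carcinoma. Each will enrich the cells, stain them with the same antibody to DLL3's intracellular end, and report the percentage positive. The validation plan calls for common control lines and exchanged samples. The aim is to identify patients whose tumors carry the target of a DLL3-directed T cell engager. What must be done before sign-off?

1. Write down where the antibody and the drug each bind. The engager works outside the cell, while this antibody reports an internal epitope. Three hospitals can agree perfectly and all miss the same protein.

2. Plan for misleading negatives. In small cell lung cancer, low tail scores on circulating tumor cells usually foretell progression on tarlatamab, but abundant negative cells can accompany a response. Those cells can lack a normal tail splice variant, and our bet is that this change defeats the stain while leaving the drug's site intact. In pleural samples from another cancer, that is a suspicion to check.

3. Set aside cells for restaining and RNA at every hospital. A surprising result cannot be investigated once the sample is spent.

4. Agree on how to identify tumor cells, then divide the DLL3-positive ones by the total. Avoid requiring epithelial staining without checking what it excludes, since most DLL3-positive circulating cells in small cell disease lack it. Establish a cutoff for this material, because the blood threshold may not transfer.

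5. Whenever tumor cells are numerous and negative, stain one aliquot for the tail and another with a validated extracellular antibody. Include positive and negative lines with each. This is the most important step, as controls alone cannot reveal an epitope missing from a patient's cells.

6. If only the outer domain stains, sequence the transcript's tail-encoding region to look for a splicing change. Our first try at a remedy would be an antibody matched to the drug's binding site, with its cutoff validated afresh.

7. If neither stains, consider tissue testing before a treatment decision. DLL3 varies within tumors, and fluid samples only part of the disease.

Keep the existing antibody pending the paired comparison. Sign off only when every hospital has that check in place and words its negatives as "cytoplasmic epitope not detected".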